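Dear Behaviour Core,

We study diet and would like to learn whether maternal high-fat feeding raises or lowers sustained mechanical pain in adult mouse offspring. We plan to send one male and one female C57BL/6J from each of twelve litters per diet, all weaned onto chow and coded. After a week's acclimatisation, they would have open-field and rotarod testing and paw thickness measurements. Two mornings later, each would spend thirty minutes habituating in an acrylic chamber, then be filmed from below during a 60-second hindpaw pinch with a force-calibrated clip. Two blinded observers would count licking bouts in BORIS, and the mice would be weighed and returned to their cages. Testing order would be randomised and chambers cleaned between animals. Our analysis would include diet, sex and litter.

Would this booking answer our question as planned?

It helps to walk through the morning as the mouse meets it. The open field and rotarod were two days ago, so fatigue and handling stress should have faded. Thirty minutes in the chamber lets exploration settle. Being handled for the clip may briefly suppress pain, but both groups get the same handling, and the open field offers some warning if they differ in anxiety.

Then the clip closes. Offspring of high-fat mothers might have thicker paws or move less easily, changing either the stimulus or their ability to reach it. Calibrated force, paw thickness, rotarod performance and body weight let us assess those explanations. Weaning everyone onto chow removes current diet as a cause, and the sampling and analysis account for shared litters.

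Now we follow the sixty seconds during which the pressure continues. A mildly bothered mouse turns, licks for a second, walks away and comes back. Does a mouse in greater pain simply lick more? We cannot work that out from principles. What has been observed experimentally in this assay, on limited evidence, is that it can shake the clipped paw more and lick less, probably because the two compete. It then goes on licking after the clip comes off, while ordinary mice soon stop.

Suppose maternal high-fat feeding heightens pain in that way. As booked, we would see fewer licking bouts, good observer agreement and normal motor scores, and would report that the diet lowers pain. The shaking would sit unscored on the video, and the prolonged licking would happen unseen in the home cage. True pain reduction would give the same table.

I would therefore time both shaking and licking during the sixty seconds, and continue for five minutes after clip removal, before weighing. We should read extra shaking and persistent licking afterwards as a heightened response, and infer less pain only when licking falls without another pain behaviour taking its place.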